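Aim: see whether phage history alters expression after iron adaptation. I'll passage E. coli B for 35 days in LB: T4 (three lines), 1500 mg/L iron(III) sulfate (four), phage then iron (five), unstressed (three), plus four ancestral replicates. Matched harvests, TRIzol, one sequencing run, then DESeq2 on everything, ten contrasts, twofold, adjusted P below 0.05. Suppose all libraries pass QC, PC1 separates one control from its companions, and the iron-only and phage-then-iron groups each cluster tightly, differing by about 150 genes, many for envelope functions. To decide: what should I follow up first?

Could the stray control be distorting the 150 genes? The contrast that addresses my aim is phage-then-iron versus iron-only, and the controls contribute to neither mean. They affect it mainly through DESeq2's shared dispersion estimates, where an outlier would tend to increase variance and cost some hits. It would not create a twofold difference between two tight groups of five and four lines. That library also passed QC, and independently passaged lines can diverge, so I'll keep it.

Envelope changes make biological sense, since T4 resistance in E. coli B commonly involves altered lipopolysaccharide. I'll follow up the envelope genes that distinguish phage-then-iron from iron-only lines first.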